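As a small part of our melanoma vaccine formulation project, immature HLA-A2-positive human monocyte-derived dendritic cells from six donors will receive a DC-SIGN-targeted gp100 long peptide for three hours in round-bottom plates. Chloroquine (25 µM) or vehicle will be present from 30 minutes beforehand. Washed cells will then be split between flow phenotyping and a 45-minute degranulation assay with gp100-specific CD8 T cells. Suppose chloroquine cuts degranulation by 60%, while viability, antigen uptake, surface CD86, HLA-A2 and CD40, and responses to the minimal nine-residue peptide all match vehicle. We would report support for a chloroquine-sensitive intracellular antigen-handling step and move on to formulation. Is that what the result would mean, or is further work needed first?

A 60% fall in degranulation could arise from fewer peptide–HLA complexes, less competent dendritic cells or impaired T cells. Matching viability, HLA-A2, CD86 and CD40 argues against general damage or altered maturation, while matching uptake places the effect after antigen capture. Because phenotyping and stimulation use the same washed population, these measurements describe the cells that the T cells actually meet.

Drug carryover deserves an estimate, since chloroquine accumulates in acidic compartments and survives washing. An illustrative 200 µL well contains 5 nmol. If the cells retained a tenth and released all of it into a similar volume, the T cells would see about 2.5 µM, for at most 45 minutes. Gradual efflux and splitting the cells would reduce that exposure. More directly, the minimal peptide control experiences the same carryover and gives normal degranulation. A strong peptide stimulus could conceal a slight loss of sensitivity, but such brief, dilute exposure is an unlikely explanation for losing more than half the response.

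Extracellular trimming of the long peptide, or contaminating short fragments, could load surface HLA-A2 directly. That route should behave much like the nine-residue peptide, adding a chloroquine-insensitive background that would shrink the observed inhibition. Peptide exchange between cells packed in round-bottom wells would likewise occur in both arms and would not itself create drug sensitivity.

The remaining interval runs from internalisation to display of the epitope. Within it, chloroquine could alter proteolysis, receptor release, trafficking or loading, and a three-hour pulse cannot distinguish delay from blockade. The proposed wording covers all of these without claiming a particular compartment or enzyme, and separating them is unnecessary for the formulation work.

The result would support a chloroquine-sensitive intracellular antigen-handling step, with good confidence at that level of description. Report it as proposed and move on to formulation without further experiments.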